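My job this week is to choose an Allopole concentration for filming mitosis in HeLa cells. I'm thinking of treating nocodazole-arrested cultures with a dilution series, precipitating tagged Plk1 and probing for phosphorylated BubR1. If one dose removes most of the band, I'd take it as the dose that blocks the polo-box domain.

That could overstate blockade. At 20 μM for two hours, arrested HeLa yield about a third to over half less phosphorylated BubR1, Bub1 and Cdc25C even on resistant Plk1 F559D. Labs disagree, and other doses may behave differently, so I'll run my series against vehicle on F559D too, normalizing to bait.

If BubR1 slips there, I'll try phosphorylated PBIP1 as a tentative substitute, checking that it stays put on F559D. I'll describe my chosen dose as reducing association, and test blockade using active Allopole-A, phosphopeptide and purified polo-box domain.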